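When does a quiet trace mean that nothing will happen? Enzymes that burst bacteria are assayed by watching a suspension clear. Some damaged variants leave it cloudy well after the normal enzyme has finished, then clear it briskly. Stopping on the normal enzyme's schedule lists them as inactive.

Immunologists measure oxidant release from stimulated blood as light. Half an hour captures the peak in pigs or deer, but the horse signal is still climbing, for reasons unknown, and its output is undercounted. The two assays share a stopping rule made for faster material.

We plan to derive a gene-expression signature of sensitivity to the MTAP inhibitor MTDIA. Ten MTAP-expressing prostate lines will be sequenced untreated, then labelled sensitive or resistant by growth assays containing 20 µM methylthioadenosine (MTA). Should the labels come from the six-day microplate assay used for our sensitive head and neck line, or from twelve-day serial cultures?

The microplate option sorts cases into permanent classes using one fast case's timetable. Wherever that is done, the negative class collects the merely delayed. The head and neck line stands where the normal enzyme stood, and late prostate lines would be filed as resistant. Our signature might then describe speed of response. Unlike a light trace, though, a culture can't just be watched for longer, because its controls run out of room.

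Use serial cultures. Prostate lines with no response at six days can have nanomolar IC50s at twelve, possibly because a rise in MTAP cushions them early on.

1. Start a wide dose series near 1 nM, with MTA and MTA-only controls.
2. Change medium and compounds every 48 hours for at least twelve days.
3. Count an aliquot every four days, moving the rest into larger vessels.
4. Prolong cultures whose IC50 is still falling.
5. Reserve "resistant" for lines that are flat at every count.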